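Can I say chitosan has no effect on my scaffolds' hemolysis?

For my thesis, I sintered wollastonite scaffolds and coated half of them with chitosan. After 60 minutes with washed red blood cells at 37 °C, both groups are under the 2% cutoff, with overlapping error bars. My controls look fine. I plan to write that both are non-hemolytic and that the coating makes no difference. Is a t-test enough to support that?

**Best answer:** No test on those numbers can support so broad a claim. Wollastonite keeps trading ions with its surroundings, and two reactive scaffolds can both pass at 60 minutes yet behave very differently overnight. You have shown only that lysis was undetected at one hour. **You need a 24-hour measurement with its own controls.**

1. Make independent 1-hour and 24-hour tubes, three per group, ideally repeating with several donors. Add 3-hour and 8-hour tubes if you care when damage begins.
2. Load them identically. Try 90 mg of scaffold with 0.9 mL of 1% washed red cells in sterile PBS, though that loading is not validated.
3. For each duration, include a saline negative, a water-lysed positive and scaffolds in buffer without cells. Yesterday's controls cannot account for today's weakened cells and loose particles.
4. Keep everything at 37 °C. When its time is up, spin down each tube, transfer the supernatant and spin again.
5. Subtract the 700 nm absorbance from the 541 nm absorbance, then subtract the corresponding blank to get A.
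6. Work out percent hemolysis as 100 × (A_sample − A_negative)/(A_positive − A_negative), never mixing durations.

Put both times in your thesis and assess the chitosan at 24 hours. You can cite the usual limits (under 2% is non-hemolytic, over 5% hemolytic), but mention that they were meant for short assays.

Before crediting the coating with any benefit, leave both scaffold types in dilute lysate for 24 hours. If the signal drops relative to lysate alone, lost hemoglobin could explain the apparent protection. Check supernatant pH too. Start over with fresher blood if the overnight negative lyses noticeably, and use less scaffold or an intermediate time if both groups lyse almost completely.

The evidence for this effect is narrow, so your samples may or may not separate. If they do lyse late, investigate further, remembering that a sealed tube without plasma is probably harsher than an implant site.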